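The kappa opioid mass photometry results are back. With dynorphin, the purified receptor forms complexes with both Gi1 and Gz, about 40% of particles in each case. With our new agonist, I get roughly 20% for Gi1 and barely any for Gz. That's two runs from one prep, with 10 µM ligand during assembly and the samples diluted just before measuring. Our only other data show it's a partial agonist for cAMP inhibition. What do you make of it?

My best guess is that your compound is a partial agonist whose complexes are less stable than dynorphin's. A preference for Gi1 over Gz is possible, but two runs from one prep don't establish it, and the cAMP result can't separate them because both inhibit adenylyl cyclase.

I'd consider four explanations, in this order:

- The Gz complex may fall apart on dilution. Mass photometry needs roughly 10 to 20 nM protein, and a hundredfold dilution into plain buffer would also leave only 100 nM ligand. Keep 10 µM agonist in the diluent and measure immediately, then at two, five and ten minutes. A falling fraction shows dissociation, although very fast loss could precede the first reading.
- Assembly may be incomplete. Gz releases GDP slowly, which could penalise a partial agonist, while dynorphin's matching 40% values may just reflect the amount of active receptor. Add apyrase, compare your usual incubation with one three or four times longer, and try 30 µM ligand if solubility allows. If Gz catches up, assembly was limiting.
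- If the receptor is in detergent, this pairing may need a bilayer. Even LMNG/CHS can sometimes suppress coupling for just one ligand and G protein, so the dynorphin result doesn't exclude it. If the gap persists, repeat the comparison with the same prep in nanodiscs. If Gz complexes return, their loss depended on the environment.
- The compound may really favour Gi1. That becomes convincing if the gap survives those changes and also appears in an activation assay in membranes or cells.

For the next run, I'd combine ligand in the diluent, apyrase and longer assembly, ideally with a second prep. Include a no-ligand control for each G protein, since some of that 20% could be basal coupling, and a GTPγS control without apyrase, which should reduce specific complexes. Keep protein ratios and DMSO matched, and run a buffer blank, because free G protein and any micelles change the particle percentages.

The deciding experiment is a full concentration curve for Gi1 and Gz by BRET, such as TRUPATH, at matched receptor expression. Compare log(Emax/EC50) relative to dynorphin, and include a known partial agonist such as nalbuphine. If it loses Gz similarly, low efficacy is the simpler explanation.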